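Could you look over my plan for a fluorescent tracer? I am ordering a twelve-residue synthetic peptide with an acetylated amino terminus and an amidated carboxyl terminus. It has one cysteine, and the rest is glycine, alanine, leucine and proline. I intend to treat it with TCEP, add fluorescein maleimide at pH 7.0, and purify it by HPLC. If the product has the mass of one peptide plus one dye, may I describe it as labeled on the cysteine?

A hasty assignment from mass alone can put the dye on the wrong residue when a molecule offers several places to react. That is a real risk with proteins. An engineered cysteine can remain in a disulfide dimer after TCEP, while long exposure to excess maleimide labels lysines and the amino terminus. There, even a product with exactly one dye needs mapping.

Your peptide offers no such alternative. Its amino terminus is acetylated, it has no lysine, and neither the terminal amide nor the other side chains will take up the dye under these conditions. Any peptide that stays oxidized will cost you yield, but it will have a different mass and cannot pass for your product.

Carry out the TCEP treatment and coupling as you propose. Separate the conjugate from free dye and unreacted peptide by HPLC, then confirm its intact mass. You need neither a switch to DTT nor fragmentation data to assign the site. Pool the pure fractions that match one peptide plus one dye, and report them as cysteine-labeled.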